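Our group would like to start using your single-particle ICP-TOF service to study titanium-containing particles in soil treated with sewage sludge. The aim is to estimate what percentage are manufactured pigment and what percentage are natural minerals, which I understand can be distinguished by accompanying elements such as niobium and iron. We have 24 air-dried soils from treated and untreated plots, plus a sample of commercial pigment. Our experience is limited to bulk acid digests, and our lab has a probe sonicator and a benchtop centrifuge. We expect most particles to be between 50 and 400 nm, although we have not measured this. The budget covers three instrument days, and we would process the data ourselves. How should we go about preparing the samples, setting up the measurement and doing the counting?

I'd extract the fine particles into water and classify them individually, using your pigment and untreated soils as references. The main catch is that small natural particles can contain too little niobium to detect, so they look like pigment. Reliable separation may only begin around 200 to 300 nm.

For preparation and measurement, I'd start here:

- Sieve to 2 mm and shake 0.5 g in 50 mL of about 2 mM sodium pyrophosphate overnight. Sonicate in pulses for five to ten minutes on ice. Probe tips are usually titanium alloy and shed particles, so borrow a bath or sonicate sealed tubes indirectly.
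- Settle or gently centrifuge to a 1 µm cutoff, calculated for titanium dioxide's density. Extract twice and pool, avoiding filters and acid.
- Include procedural blanks, pigment alone, untreated soil with three pigment additions, and triplicate extractions of a few soils. Digest some extracts and whole soils, using fusion or an HF method, to establish the fraction recovered.
- Dilute on the day, trying 1,000 to 100,000-fold and aiming for a few tens of particle events per second. A further fivefold dilution should leave element associations unchanged, or particles are coinciding.
- Calibrate with dissolved standards and gold nanoparticles. Follow Ti, Nb, Ta, Fe, Al, Si and Mn, checking titanium-48 against 47 for calcium interference.

Use day one for references and dilutions, day two for randomised soils, and day three for the remainder and repeats. Leave a week or two after day one to test your processing, and aim for a few thousand titanium particles per soil.

When counting, call a particle natural if its niobium or iron ratio matches the untreated soils. Aluminium and silicon alone are ambiguous because pigments are often coated with them. Call it pigment-like only if it contains enough titanium that natural niobium would have been detected, and leave the rest unclassified.

Report all three shares by number and mass, with the size cutoff. Some natural titanium dioxide is niobium-poor, so your best estimate is the excess over untreated plots. If most particles remain unclassified, fall back on bulk Ti/Nb ratios, supported by electron microscopy.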